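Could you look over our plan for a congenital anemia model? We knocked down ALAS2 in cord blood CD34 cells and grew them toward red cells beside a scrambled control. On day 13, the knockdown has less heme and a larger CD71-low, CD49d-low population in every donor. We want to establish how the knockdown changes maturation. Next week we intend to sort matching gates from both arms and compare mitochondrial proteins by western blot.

Stage both arms on blinded May-Grünwald-Giemsa cytospins before deciding which is ahead, and put the sort on hold. When heme is scarce and iron accumulates, both of your markers can drop in cells that are actually less mature. Matching gates could therefore collect different stages, and every donor could repeat that bias.

Count the proportions from proerythroblast through basophilic and polychromatic to orthochromatic. Judge mainly by size and chromatin condensation, since poor hemoglobinization changes the staining. Test the resulting ranking by including 1 mM 5-aminolevulinic acid during differentiation. If heme rises, later forms increase and ring sideroblasts decline, heme shortage is probably holding maturation back. On Prussian blue, a ring requires at least five granules around at least one-third of the nucleus.

For the blots, collect scrambled cells on several earlier days and choose a harvest that looks no older than the knockdown. A protein deficit that persists against it is unlikely to reflect delay alone.

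The marker reversal is not established in primary cells, so show both readouts and disclose any disagreement.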